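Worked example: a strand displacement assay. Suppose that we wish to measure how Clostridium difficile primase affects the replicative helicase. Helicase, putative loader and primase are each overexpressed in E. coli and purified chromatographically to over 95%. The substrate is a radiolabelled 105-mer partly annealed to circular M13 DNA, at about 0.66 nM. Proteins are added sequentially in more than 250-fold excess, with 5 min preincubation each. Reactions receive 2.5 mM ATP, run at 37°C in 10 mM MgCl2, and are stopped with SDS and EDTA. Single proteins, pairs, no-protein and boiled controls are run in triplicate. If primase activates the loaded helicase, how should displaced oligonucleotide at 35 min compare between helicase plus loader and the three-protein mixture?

Let's list what changes when we add primase to helicase plus loader. We add primase itself, but also whatever came through its purification. At more than 250-fold excess, we have at least 165 nM protein, so even a 1% impurity could exceed our 0.66 nM substrate. Could an E. coli helicase be doing the displacing? Purity alone cannot exclude that, and an impurity in the primase would not cancel between our two reactions.

However, the single proteins and pairs put that same impurity in front of the same substrate. An independently active contaminant would show up with primase alone, and one helped by the loader would show up with primase plus loader. To fool us, it would have to be nearly silent in all of those and become active only with all three preparations together. That is possible but unlikely, and an ATPase-dead helicase would test it if we wanted further proof.

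Next, we measure net displacement, so could released oligonucleotide reanneal? Magnesium at 37°C permits this, and the loss would not cancel exactly, because the more active reaction releases more strands. But at subnanomolar concentrations, reannealing takes roughly tens of minutes to hours, and it slows further when little has been released. It could trim the larger signal without reversing the order. The gap would also shrink if helicase plus loader had already finished by 35 min, but nothing given suggests that, and the boiled control shows us the ceiling.

If primase activates the loaded helicase, we should see clearly more displaced oligonucleotide at 35 min with all three proteins than with helicase plus loader. After subtracting the no-protein background and scaling to the boiled control, the three-protein signal should exceed the helicase-plus-loader and primase-alone signals added together, with primase plus loader near background. The design supports that reading, although it does not predict a particular fold increase.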